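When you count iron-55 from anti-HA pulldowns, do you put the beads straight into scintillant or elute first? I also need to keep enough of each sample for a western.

I'd put the beads straight into scintillant, after removing a portion for the western. That is standard for yeast iron-55 pulldowns and avoids variable elution.

1. Wash the beads three or four times with about 500 µl of cold lysis buffer.
2. Resuspend thoroughly in the last wash and use a cut tip to split them into fresh tubes, 80% for counting and 20% for blotting.
3. Drain the counting portion, add 50 µl of water and 1 ml of aqueous-compatible cocktail, and vortex. Count in an iron-55 or tritium window, keeping bead volumes equal because the weak emission is easily quenched.
4. Heat the western portion in 20 to 30 µl of sample buffer, and treat the gel, buffers and membrane as radioactive.

Include an untagged control for background, and count about 5 µl of each lysate to check for differences in iron uptake.

Elute first if you use magnetic beads, since their color can quench the signal, or if there are too few beads to split evenly. Heat them in 50 µl of dye-free SDS sample buffer, count 40 µl and blot the rest. HA peptide elution is only worth the trouble if you need native protein.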